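Anyone footprinting DNA would expect a thymine substitute to stay silent in reactions that cut at guanine and adenine. Aminoallyl-dU is nevertheless cleaved, by an unknown mechanism, adding bands that throw off the numbering of the sequence.

Protein chemists similarly trust labels to report existing structures. Yet sulfur-bridged pairs of subunits can emerge from labelling entirely as single chains, probably because the bridge breaks. In each case, a believable band owes its existence to the method.

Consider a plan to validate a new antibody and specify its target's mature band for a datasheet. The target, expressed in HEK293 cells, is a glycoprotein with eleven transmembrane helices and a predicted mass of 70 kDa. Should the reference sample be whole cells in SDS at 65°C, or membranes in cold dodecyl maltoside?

Like cleavage or labelling, hot extraction can change what it should display, here by joining molecules. Even 65°C can leave a multipass protein mainly as a discrete aggregate about 25% above the monomer. Lying just over the predicted mass, it would enter the datasheet as the glycoform, while the true glycosylated monomer, running below prediction, would be listed as degraded.

The membrane extract is therefore preferable. Solubilise overnight at 4°C in 1% dodecyl maltoside, centrifuge, and hold the supernatant in reducing sample buffer overnight at room temperature. Specify a band only after running both preparations together and setting aside those that hot SDS enriches while depleting lower ones.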